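A hasty reader of a DNA damage assay may clear a chemical because treated airway cultures barely exceed controls. Yet the repair inhibitors added to expose damage can themselves raise it, leaving little room for a response. Why differentiated cultures are so susceptible is unknown.

Similarly, subtracting the extractable content of freshly crushed rock from that of weathered rock can give a negative amount of weathering products, probably because fresh surfaces dissolve unusually easily. In both cases, an elevated baseline conceals a real effect.

**Worked case**

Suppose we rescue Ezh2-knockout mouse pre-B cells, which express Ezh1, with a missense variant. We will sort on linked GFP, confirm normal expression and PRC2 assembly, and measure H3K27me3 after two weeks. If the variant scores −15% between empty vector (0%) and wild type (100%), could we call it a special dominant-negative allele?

A negative score may only mean that the reference has signal of its own. Empty vector may start high, like the inhibitor-treated control, and rescue may remove its excess, as leaching does for rock. The probable source is EZH1, a related enzyme that uses EZH2's partners. An inactive or feeble variant would then appear unusually inhibitory.

In a human leukemia line, losing EZH2 increases EZH1 protein, and restoring EZH2 reverses the increase regardless of catalysis. Mouse cells need their own check. Blot EZH1 in each arm, and define 0% with a catalytically dead rescue corresponding to human Y731F, verified for expression and assembly. Compute 100 × (variant − dead)/(wild type − dead). Were empty vector to read 20% on this scale, the variant's −15% would become +8%. Consider special inhibition only if it falls reproducibly below the dead rescue.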